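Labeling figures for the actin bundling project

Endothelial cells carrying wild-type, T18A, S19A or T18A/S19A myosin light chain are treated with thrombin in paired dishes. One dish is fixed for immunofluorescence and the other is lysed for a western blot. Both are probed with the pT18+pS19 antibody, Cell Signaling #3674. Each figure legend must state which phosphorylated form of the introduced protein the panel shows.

1. Expect western bands from wild type and S19A, but neither T18A nor T18A/S19A, because #3674 also detects S19A bearing only pT18.
2. Label the S19A band as mono-phosphorylated. Copying the antibody's name would claim a phosphate that this mutant cannot carry.
3. Verify the label on a Phos-tag blot, where the signal should lie between wild type's unphosphorylated and di-phosphorylated forms.
4. Validate the micrographs separately. This antibody barely stains S19A cells, so a dark image does not show that T18 is unphosphorylated.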